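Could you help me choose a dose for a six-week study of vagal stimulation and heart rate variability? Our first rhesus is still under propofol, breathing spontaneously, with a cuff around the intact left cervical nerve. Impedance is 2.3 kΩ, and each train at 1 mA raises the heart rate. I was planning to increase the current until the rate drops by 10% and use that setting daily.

Check the cuff for sympathetic trunk before choosing any dose. In rhesus, the trunk can adjoin or fuse with the vagus, so your study could measure stimulation of both. Separate them under magnification, opening any shared epineurium while sparing fascicles, and reseat with the trunk outside every coil. Retest upward from 0.2 mA with 30-second trains, seeking a repeatable respiratory slowing above 20%. Drop the cardiac target, since correct placement barely slows the heart. Tachycardia is a thinly documented clue, so check whether reseating removes it.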